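A plasma arginine assay is meant to tell you how much of that amino acid circulates in an animal. Leave mouse blood on ice for a couple of hours, though, and most can disappear, probably converted by the enzyme arginase. Notice that chilling something gives you no proof that you have preserved it.

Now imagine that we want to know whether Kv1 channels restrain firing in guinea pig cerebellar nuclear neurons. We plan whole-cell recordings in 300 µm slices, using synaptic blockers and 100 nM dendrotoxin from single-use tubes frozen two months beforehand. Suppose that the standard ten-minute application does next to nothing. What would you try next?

We too would be trusting the cold to keep something intact. Our toxin is the arginine, and our freezer is the ice bucket. Where the physiologist wrongly reports a deficient mouse, we might wrongly report a species that makes little use of Kv1.

Don't carry the enzyme across, however. Dendrotoxin may lose strength within weeks even when frozen as recommended, but the reason is unknown, and the warning rests on one laboratory's experience.

As a precaution, question any null from stock past about four weeks. Dissolve a new vial and repeat, or perfuse the old batch onto rat Purkinje cells, without the blockers, where it should increase spontaneous inhibitory currents. And since good toxin may lower threshold by a mere 1.5 to 4 mV, inject current to match the control interspike voltage before you compare spikes.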